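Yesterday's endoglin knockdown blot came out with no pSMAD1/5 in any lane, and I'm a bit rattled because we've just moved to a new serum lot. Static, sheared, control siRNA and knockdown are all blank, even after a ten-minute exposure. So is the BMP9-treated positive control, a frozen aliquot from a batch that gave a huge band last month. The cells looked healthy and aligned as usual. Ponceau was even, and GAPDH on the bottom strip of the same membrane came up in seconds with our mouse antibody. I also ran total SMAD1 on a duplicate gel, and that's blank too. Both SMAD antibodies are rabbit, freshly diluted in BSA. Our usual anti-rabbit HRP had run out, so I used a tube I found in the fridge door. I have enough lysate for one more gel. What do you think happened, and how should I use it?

The anti-rabbit HRP from the fridge door is almost certainly the culprit. Both rabbit antibodies failed, including on your proven positive control, while Ponceau and mouse GAPDH show that transfer and substrate worked. The tube may be old, contain azide or be mislabeled. Your new serum cannot explain a blank in lysate frozen last month.

Save the remaining lysate and reprobe the membranes you have. Wash them in TBST, add a known good anti-rabbit HRP for an hour at room temperature, typically at 1:5,000, then wash and develop. There is no need to strip, as the primaries should still be bound. If bands are faint, repeat the primary overnight at 4°C, followed by the good secondary. Rewet any dried PVDF in methanol first.

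Meanwhile, add 1 µL of each secondary to separate drops of ECL and image them. No light from the suspect tube confirms dead HRP, although a glow would not prove that it recognizes rabbit IgG.

If the membranes stay blank, test fresh primary dilutions in new buffer using only positive control lysate, and keep azide out of the secondary diluent. Run your last gel only once that works, probing pSMAD1/5 first, then stripping for total SMAD1, with GAPDH on the bottom strip.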